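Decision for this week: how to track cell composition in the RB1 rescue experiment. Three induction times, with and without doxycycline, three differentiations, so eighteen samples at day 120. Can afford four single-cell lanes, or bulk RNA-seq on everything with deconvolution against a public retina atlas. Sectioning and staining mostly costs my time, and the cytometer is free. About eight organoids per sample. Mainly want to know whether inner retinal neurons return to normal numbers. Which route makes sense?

I'd stain all eighteen samples and add flow cytometry. Four lanes sacrifice replication unless you multiplex, and a normal atlas may misassign proliferating RB1-null cone precursors, which can express ganglion and horizontal markers, including HuC, PROX1 and ONECUT1. That can also inflate stained neuron counts and hide a rescue.

- Section five organoids per sample, counting three spaced sections each, blinded. Use HuC/D broadly, RBPMS for ganglion cells, AP2α for amacrines and ONECUT1 or PROX1 for horizontals, each with CRX and Ki67 on the same section. Confirm that CRX labels your tumor cells, then count only CRX-negative cells as inner neurons, tallying double positives separately.
- Dissociate the other three with papain for fixed-cell HuC/D, CRX and Ki67 flow, gating the same way. Count total cells per organoid, since shrinking the tumor population raises neuronal percentages by itself.

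Treat differentiation as your replicate, and include age-matched parental organoids, ideally with doxycycline, to define normal. Ganglion cells are already declining by day 120, so lean on amacrines and horizontals. Save the lanes for any rescued cells whose identity remains ambiguous.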